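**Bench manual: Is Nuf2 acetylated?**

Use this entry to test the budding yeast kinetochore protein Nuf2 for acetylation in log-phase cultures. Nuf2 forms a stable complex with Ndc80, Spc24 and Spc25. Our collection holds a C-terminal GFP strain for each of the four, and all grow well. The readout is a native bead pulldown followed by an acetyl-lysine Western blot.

1. **Start with Ndc80-GFP, leaving Nuf2 untagged.** This is the decisive step. Pulling on Nuf2-GFP risks a false negative, because a terminal tag can reduce a protein's acetylation without disturbing growth or assembly. Switching to a short epitope is no guarantee.
2. Lyse and wash gently, since Nuf2 must remain attached to its partner.
3. Silver-stain a portion to check yield and separation. Ndc80-GFP should run well above Nuf2, whereas the Spc24 and Spc25 fusions could overlap it.
4. Identify the Nuf2 band by mass spectrometry, because this essential gene cannot simply be deleted.
5. Blot the rest with two unrelated anti-acetyl-lysine antibodies to cover more sites.
6. Score the native Nuf2 band as acetyl signal over Nuf2 recovered, which corrects for yield. An empty bait band is inconclusive about Ndc80, as that protein now carries the tag.
7. Compare Nuf2-GFP against this value before using it in acetylation work. Suppression is known from the septin Shs1, and how widely it occurs is uncertain.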